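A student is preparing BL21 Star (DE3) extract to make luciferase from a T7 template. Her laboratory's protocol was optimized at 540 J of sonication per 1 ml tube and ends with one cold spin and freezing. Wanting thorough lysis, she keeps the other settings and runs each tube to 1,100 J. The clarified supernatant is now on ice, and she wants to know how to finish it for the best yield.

Most people would freeze it immediately, as usual for this strain.

1. Why does that fall short? That habit assumes optimal lysis. Her 1,100 J/ml is about double the optimum, which lowers activity even for T7 expression.

2. What should she do? She should perform run-off by incubating at 37°C for an hour, spin again, and freeze the new supernatant.

3. Will all the activity return? It may not, and evidence on how much is thin. She can check against an untreated aliquot, and next time choose energy and run-off together.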